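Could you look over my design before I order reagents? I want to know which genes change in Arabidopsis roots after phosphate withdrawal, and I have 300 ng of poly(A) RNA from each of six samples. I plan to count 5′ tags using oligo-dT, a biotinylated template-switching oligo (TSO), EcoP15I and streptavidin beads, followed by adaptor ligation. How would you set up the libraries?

In these libraries, an oligo-dT primer with a bare 5′ end can turn up in the reads despite streptavidin selection. Biotinylating just the TSO therefore leaves a source of waste. Put 5′ biotin-TEG on both oligos to curb it.

After the modification, your primer should have an EcoP15I site and a 20-base oligo-dT stretch. Your TSO needs an EcoP15I site and a handle that the primer lacks. You will capture tail-end fragments too, but without that handle they should not multiply exponentially.

Reverse-transcribe with about 1.2 µM of each oligo, hydrolyze the RNA, and run about three PCR cycles with both primers still bearing biotin-TEG. Digest, capture, and ligate an adaptor with a degenerate two-base 5′ overhang. Run about twelve cycles from the adaptor and TSO handle, then excise the band corresponding to both adaptors plus roughly 25 bases. Read from the ligated adaptor.

I can't promise how much the modification helps, as the evidence is slight. Sequence one root library shallowly and search both orientations of the unfiltered reads for primer sequence before committing the rest.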